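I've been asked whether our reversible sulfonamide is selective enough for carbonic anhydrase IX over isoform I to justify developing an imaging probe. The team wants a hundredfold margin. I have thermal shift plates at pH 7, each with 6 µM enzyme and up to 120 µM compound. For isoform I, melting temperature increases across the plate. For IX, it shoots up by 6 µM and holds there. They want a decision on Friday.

I should fit IX through its ligand-free melting temperature and first saturated point before calculating any ratio. Equilibrium predicts a continuing rise, so including the flat wells could inflate its Kd tenfold or more, and I might reject a selective compound. Isoform I gets the normal full fit.

First I need the active enzyme concentration, Pt, and closely spaced doses across 3–12 µM. At the first saturated dose, Lt, I'll calculate

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku).

Ku is the unfolding constant at Tm, obtained from the ligand-free midpoint, unfolding enthalpy and heat capacity change. I'll bring both isoforms to 37 °C using van 't Hoff and their binding enthalpies, then take Kd(I)/Kd(IX).

Can I trust that? Slow dissociation is only a suspected cause, and this remedy has little validation. I'll rerun IX at pH 5, with matching unfolding parameters, and compare

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))],

using the sulfonamide and zinc-water pKa values. If they differ beyond about twofold, Friday's answer is "unconfirmed". I'll also book calorimetry at pH 10 as an independent check.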